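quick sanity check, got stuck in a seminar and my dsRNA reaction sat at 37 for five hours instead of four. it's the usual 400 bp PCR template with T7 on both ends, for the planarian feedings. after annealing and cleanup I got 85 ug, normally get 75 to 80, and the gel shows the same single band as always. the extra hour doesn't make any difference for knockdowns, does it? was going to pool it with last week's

No, the extra hour makes no difference, so go ahead and pool it. Five hours is well within the normal range for T7 dsRNA reactions, which are often left overnight. Your usual single band shows the product is intact, and 85 µg is just a slightly better yield.

Feed the same amount of dsRNA as always, using the concentration of the pooled stock to work out the volume.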